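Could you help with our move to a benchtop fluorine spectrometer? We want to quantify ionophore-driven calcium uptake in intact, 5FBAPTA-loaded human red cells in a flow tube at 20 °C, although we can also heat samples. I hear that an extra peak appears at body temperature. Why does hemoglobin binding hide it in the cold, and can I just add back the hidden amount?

Most people would first multiply the bound area by 1.5, since the broad 7.3 ppm peak supplies about a third of the calcium-dependent signal in warm lysates. That factor may not transfer to your tube. The peak is indeed unseen at 20 °C, plausibly through broadening on hemoglobin, but heating and lysis might instead make more of that species.

Take aliquots, wash them calcium-free, freeze-thaw, and record fully relaxed at 37 °C. For a serviceable, if not necessarily truer, estimate, count both calcium-dependent peaks as bound and multiply their fraction of the whole signal by total chelator.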